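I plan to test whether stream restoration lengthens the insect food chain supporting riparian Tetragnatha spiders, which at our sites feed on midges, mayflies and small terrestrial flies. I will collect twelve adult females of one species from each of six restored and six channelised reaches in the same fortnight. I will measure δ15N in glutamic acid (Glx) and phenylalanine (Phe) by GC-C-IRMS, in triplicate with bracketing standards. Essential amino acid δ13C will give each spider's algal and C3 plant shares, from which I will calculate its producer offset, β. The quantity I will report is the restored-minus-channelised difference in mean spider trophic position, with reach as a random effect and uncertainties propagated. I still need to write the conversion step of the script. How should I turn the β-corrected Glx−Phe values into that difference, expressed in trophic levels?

The usual conversion divides the corrected spacing by 7.6‰ and adds one. That treats every transfer as having the same discrimination, including the last one into the spider, and I have no calibration for Tetragnatha. An animal that excretes guanine and spends nitrogen on silk and eggs could well differ. Do I need a spider value, then?

Writing the steps separately should settle it. Let x be Glx minus Phe minus β, with β defined as Glx minus Phe in the producers. If S is discrimination at the spider's own step and D is discrimination per step below it, trophic position is 2 + (x − S)/D. Every spider contains that final step exactly once, so subtracting the group means removes both the 2 and S. What remains is the difference in mean x divided by D. Any extra chain length lies among the insects, so the divisor should describe them. Dividing by a spider value would put the answer on the wrong scale.

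S only cancels if it is similar in both reach types. One species, one sex, one life stage and one fortnight make that reasonable, though prey quality could leave a small difference. A shift from terrestrial flies to aquatic prey could imitate a change in chain length, but the individual β correction addresses that already.

That leaves D. The conventional 7.6‰ is a reasonable working value for insect consumers, though unmeasured in these streams. A common error in it rescales the effect without changing its sign. A contrast of 1.5‰ gives 0.20 levels at 7.6‰ and 0.23 at 6.6‰, which I can live with. I am fairly confident of the difference, and much less so of absolute positions.

I will fit x against restoration status with reach as a random effect, then divide the restoration coefficient by 7.6‰. In the propagation, I will draw D once per iteration and share it across all 144 spiders, so that its uncertainty cannot average away. No spider-specific factor is needed.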